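## ISRIB can act in neurons while ATF4 stays high

A pathway inhibitor can move one output while barely changing the usual marker, even when that marker responds well in cell lines. ISRIB counteracts phosphorylated eIF2α, so it is expected both to restore protein synthesis and to suppress the stress-induced transcription factor ATF4. In cultured embryonic rat cortical neurons under endoplasmic reticulum stress from 100 nM thapsigargin, however, 500 nM ISRIB partly restores protein synthesis while leaving ATF4 induction nearly intact. Judged by ATF4 alone, an active drug looks as though it has failed.

GSK2606414, which inhibits the upstream eIF2α kinase PERK, behaves differently. At 2 µM, it restores neuronal translation about as much as ISRIB does, but strongly suppresses ATF4. Do not treat the two drugs as interchangeable.

Why ATF4 persists with ISRIB is unknown. Neurons may regulate ISRIB's target, eIF2B, differently. Alternatively, this stress may be strong enough to keep ATF4 near its ceiling despite partial inhibition, in which case any equally stressed cell might behave the same way.

## Measuring translation alongside ATF4

Measure general translation as well as ATF4 when judging ISRIB activity in neurons. One workable method is to treat for five hours, label new protein for 30 minutes with 50 µM homopropargylglycine in methionine-free medium, and image individual neurons after click-chemistry detection.

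Whole-culture lysates pool neurons with other cells. To read ATF4 in neurons specifically, co-stain for the neuronal marker MAP2 and quantify nuclear ATF4. Staining at six hours works.

Results differ between labs, so check your own neurons. Compare the stressor with and without ISRIB against a vehicle baseline, measuring nuclear ATF4 and translation in separate sister wells. Translation that recovers, even partly, while ATF4 persists means that ATF4 is missing the drug's activity in your culture.

## Where ATF4 still reports ISRIB activity

At the same doses, ISRIB suppresses ATF4 in HEK293 cells and in the non-neuronal cells of cortical cultures, so the usual readout is fine there. Whether the neuronal pattern extends to other doses, stressors, neuron types or intact brain isn't established.

By default, plan to measure both outputs in neurons, and do not conclude that ISRIB has failed just because ATF4 persists. If your experiment needs ATF4 suppressed in thapsigargin-stressed cortical neurons, choose the PERK inhibitor over ISRIB.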